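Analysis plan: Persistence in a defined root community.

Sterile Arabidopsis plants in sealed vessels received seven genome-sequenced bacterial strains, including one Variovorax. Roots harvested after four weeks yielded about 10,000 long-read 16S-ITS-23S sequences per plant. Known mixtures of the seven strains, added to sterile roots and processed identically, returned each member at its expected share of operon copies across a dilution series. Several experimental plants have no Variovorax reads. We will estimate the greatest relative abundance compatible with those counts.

A zero count limits abundance only to the extent that the workflow recovers the organism. For N bacterial reads and relative recovery r, the 95% upper bound is about 3/(N × r). Where r is unmeasured, long ribosomal amplicons can overlook a genus at 10% or more while finding it in other samples, and depth alone supports no limit. This behavior varies among laboratories and should be checked for each workflow.

Here, the known mixtures supply that check. The vessels contain a single Variovorax strain, and that same strain was recovered proportionally from root material under the same processing. We will therefore take r as one and use the standard calculation, without a second assay.

For each negative plant, we will divide three by its retained bacterial read count. At 10,000 reads, we will report "not detected, with a 95% upper bound of approximately 0.03% of bacterial operon copies." The mixture data will accompany these bounds. Anyone applying this plan to different strains, primers or software should measure recovery again.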